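Someone tracing young mouse cortex would naturally assume that neurons left unlabelled by an injection into the descending tract project within the forebrain instead. I've been reading why that fails: small injections miss the earliest-born neurons, which get misclassified and can reverse the apparent birth order. What I take from it is that a negative depends on the tool's reach.

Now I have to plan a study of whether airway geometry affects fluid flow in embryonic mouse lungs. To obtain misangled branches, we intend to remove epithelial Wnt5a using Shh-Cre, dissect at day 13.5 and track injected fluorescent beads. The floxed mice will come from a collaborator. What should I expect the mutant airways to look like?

I'm counting on one tool to reach a whole cell population, just as the tracer user does. Cre is my injection, and any cells keeping Wnt5a are my missed neurons. Mine would be worse than mislabelled, because they could secrete enough for their neighbours. So the error runs toward normal airways, and I might wrongly decide that epithelial Wnt5a has no say in geometry.

The analogy can't tell me which driver works. It's simply a known observation that Shh-Cre can yield normal branching while the later Sox9-Cre yields defects in a proportion of embryos, probably because the former deletes incompletely. Other labs' experience is mixed, so I'll treat normal lungs as quite possible and check.

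Before any bead work, I'll probe the floxed exon during branching and pilot Sox9-Cre alongside, with Cre-only controls and a look at cartilage precursors. Unless loss is nearly complete, I'll record normal Shh-Cre lungs as a result for that genotype, with the gene's requirement still open.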